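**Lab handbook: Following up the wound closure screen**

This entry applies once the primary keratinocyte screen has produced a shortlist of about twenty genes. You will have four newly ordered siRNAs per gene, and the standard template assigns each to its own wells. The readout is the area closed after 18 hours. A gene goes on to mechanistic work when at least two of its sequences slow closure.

A quick result from one mixed well per gene could advance a candidate on the strength of a single off-target sequence. Mixing saves wells when only a gene ranking is needed, because duplicate pools can do as well as averaged singles. Our advancement rule counts individual sequences, so use the standard template.

1. Transfect each siRNA separately at the same concentration, so that every effect can be traced to one reagent.
2. Put non-targeting and positive controls on every plate, and normalize to the non-targeting wells. A plate full of hits has no neutral median.
3. Repeat on another day to catch failed transfections. Repetition alone cannot establish specificity, since off-target effects repeat too.
4. Measure knockdown and report all four results, because an average hides how many sequences worked.
5. Advance genes that meet the rule, since agreement between different sequences makes an off-target explanation less likely.

Experience with pools varies among labs. Before adopting them for a future primary screen, check both layouts on a gene subset against independent siRNAs.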